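When does a strong response average to nothing? A neuron driven by alternating current may fire at two opposite phases of every cycle. The usual score treats spikes as arrows and averages them, so the two clusters cancel, although a histogram shows both plainly. In general, a summary is trustworthy only if its ingredients behave alike.

**Worked case**

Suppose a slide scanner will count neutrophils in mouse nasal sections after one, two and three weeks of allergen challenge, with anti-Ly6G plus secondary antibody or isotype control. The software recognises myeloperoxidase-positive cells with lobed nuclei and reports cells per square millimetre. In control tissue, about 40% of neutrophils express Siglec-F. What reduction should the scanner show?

The software assigns two kinds of cell to one tally. Such merging shrinks any change confined to one kind, because the other keeps contributing. The Siglec-F subsets correspond to the two spike clusters, although dilution is enough here, without cancellation. If the positive cells fell by 95% and the rest were untouched, the scanner would show a 38% reduction, inviting the conclusion that depletion was uniformly poor.

That figure is an illustration. Prolonged treatment can reduce nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones, but the cause is unknown and laboratories' findings are mixed. Whether it affects these sections must be checked. Add a Siglec-F stain, retaining the neutrophil criteria because eosinophils also carry it, and report both densities against matched controls every week. Validate the split by flow cytometry in parallel mice, staining Ly6G intracellularly and counting Siglec-F+ and Siglec-F− neutrophils separately at each timepoint.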